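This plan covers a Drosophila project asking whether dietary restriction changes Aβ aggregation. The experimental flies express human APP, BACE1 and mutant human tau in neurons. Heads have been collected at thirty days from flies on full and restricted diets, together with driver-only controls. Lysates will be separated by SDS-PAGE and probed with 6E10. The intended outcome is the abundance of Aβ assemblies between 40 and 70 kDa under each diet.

Human tau migrates inside the chosen window, and driver-only flies lack it. In mice, tau transgenic brain without human APP can yield a 6E10 band around 55 kDa. Tau is only the suspected source, and whether flies behave similarly is unknown. We will therefore include flies expressing the same tau without APP, matched for driver, age, diet and extraction. A total tau blot must show at least experimental levels before a blank lane counts as reassuring. Any shared band will be excluded from Aβ measurements, without subtraction, pending identification.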